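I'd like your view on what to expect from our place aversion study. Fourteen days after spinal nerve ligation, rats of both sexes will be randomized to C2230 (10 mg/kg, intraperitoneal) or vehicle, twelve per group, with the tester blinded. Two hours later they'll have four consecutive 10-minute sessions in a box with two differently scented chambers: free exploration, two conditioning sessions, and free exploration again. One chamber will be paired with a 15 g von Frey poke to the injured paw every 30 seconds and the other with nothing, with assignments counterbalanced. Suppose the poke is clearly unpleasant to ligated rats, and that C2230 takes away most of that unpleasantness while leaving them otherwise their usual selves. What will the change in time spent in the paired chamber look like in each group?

I first ask what time in a chamber actually reflects. A rat has to find the poke unpleasant, associate it with that chamber's scent, remember the association and move accordingly. Removing the unpleasantness would weaken avoidance, but so could disrupting any of the later steps.

That makes me consider sedation or poor movement, since a sluggish rat might stay in the paired chamber despite disliking it. The impairment would have to be substantial to stop a rat crossing a small box during ten minutes, and it would tend to produce few crossings and erratic, extreme scores in either direction. You have supposed that the rats are otherwise their usual selves, which excludes this, along with a learning or smelling deficit. Crossing counts from the free sessions would document normal movement.

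Could the drug's own pain relief create a chamber preference? It is given two hours beforehand and is present in both chambers, during conditioning sessions only minutes apart. Its level should change too little to mark either chamber as the place of relief. Counterbalancing and subtracting each rat's baseline likewise deal with scent preferences. If C2230 did nothing to the unpleasantness, I would expect both groups to avoid the paired chamber about equally.

Under your assumptions, I expect vehicle rats to spend clearly less time in the paired chamber in the final session than in the first, giving a negative change score and a matching gain in the other chamber. C2230 rats should show a much smaller decrease, perhaps indistinguishable from zero, since most of the unpleasantness is gone. I would not expect them to develop a preference for the paired chamber. The key result is a less negative change with C2230 than with vehicle.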